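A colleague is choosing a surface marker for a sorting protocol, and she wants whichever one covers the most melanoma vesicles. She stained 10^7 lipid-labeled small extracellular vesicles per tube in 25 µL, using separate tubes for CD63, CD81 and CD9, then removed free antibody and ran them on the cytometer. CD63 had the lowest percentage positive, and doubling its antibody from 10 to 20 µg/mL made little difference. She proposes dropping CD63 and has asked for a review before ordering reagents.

The ranking cannot support that order yet. At the same antibody concentration and vesicle number, a 25 µL stain can report about a quarter of the CD63 positivity seen in 100 µL, while CD81 and CD9 stay unchanged. Her doubling test does not exclude this, because extra antibody may fail to rescue a small reaction. The cause is unsettled.

She should first repeat CD63 with 10^7 vesicles in 100 µL at 10 µg/mL, beside her original condition, mixing for 45 minutes in the dark at room temperature. Then, for each marker, she should cross both volumes with 2.5–20 µg/mL antibody and inputs from 2.5 × 10^6 to 10^7 vesicles. Every concentration needs its own isotype gate. She should compare percentages, since brightness can hold steady while the positive fraction moves.

The markers can be ranked once each is stained under conditions where more antibody, more volume and fewer vesicles bring no gain. The evidence comes from one line and one antibody per marker, so even 100 µL may leave her CD63 incompletely labeled.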